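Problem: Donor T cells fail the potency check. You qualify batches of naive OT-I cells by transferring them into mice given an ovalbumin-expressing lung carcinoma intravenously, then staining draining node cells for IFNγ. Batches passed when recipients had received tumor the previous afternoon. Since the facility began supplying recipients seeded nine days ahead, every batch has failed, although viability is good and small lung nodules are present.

The batches may be fine. In lung melanoma, small established nodules activate CD8 cells but generate few IFNγ producers, even without nodal invasion or progressive growth. Next-day responses are probably inflated by dying injected cells.

Split one batch among tumor-free, one-day and nine-day recipients. Stain CD69 after 24 hours. In parallel mice, stain IFNγ five days after transfer, following five hours with peptide. Equal CD69 induction in both tumor groups, with IFNγ only in one-day recipients, indicates incomplete differentiation in the nine-day hosts. Laboratories report mixed results, so run this check before extending the explanation to carcinoma.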